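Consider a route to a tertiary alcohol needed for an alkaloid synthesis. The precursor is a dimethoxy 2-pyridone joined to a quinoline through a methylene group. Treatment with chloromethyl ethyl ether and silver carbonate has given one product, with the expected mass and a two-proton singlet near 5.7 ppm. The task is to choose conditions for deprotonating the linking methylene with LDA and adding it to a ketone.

First establish where the protecting group sits. Silver usually directs alkylation to oxygen, but with this chloride it can give solely the N-isomer, which may turn purple with LDA yet yield no adduct. Neither mass nor singlet distinguishes them. Locate the protecting group's methylene carbon: about 91 ppm indicates oxygen, and 71–78 ppm nitrogen. If it indicates nitrogen, protect fresh pyridone in DMF with diisopropylethylamine (2 equivalents) and the carcinogenic chloride (3 equivalents), then isolate the O-ether before optimising lithiation. Evidence is narrow, so verify selectivity and addition on small portions.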